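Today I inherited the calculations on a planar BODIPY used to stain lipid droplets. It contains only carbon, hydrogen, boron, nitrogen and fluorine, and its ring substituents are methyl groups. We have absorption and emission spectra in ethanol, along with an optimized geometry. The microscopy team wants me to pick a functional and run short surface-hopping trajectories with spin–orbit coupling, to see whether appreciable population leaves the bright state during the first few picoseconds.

Most people would start by comparing a few functionals on the bright singlet and its neighboring triplets. Is there any reason for me to look higher?

There would be if iodine were bonded to the π system. Excitations from its in-plane lone pair couple to ππ* states by hundreds of cm⁻¹ or more, so they can matter from about 2 eV above S1. They also have charge-transfer character, and B3LYP can put them over 1 eV too low while fitting the spectrum well. Both benchmark and dynamics then have to reach those states and the C–I σ* states.

The heaviest atom in this stain is fluorine. It has no iodine lone pairs or C–I bonds, and ethanol supplies no heavy atom either. The ordinary comparison is the right one, so my plan is as follows.

1. I'll confirm that the geometry is a minimum, then calculate the lowest few singlets and triplets with ADC(2), covering the excitation energy with a modest margin.

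2. I'll calculate the same states with several hybrids in the same triple-zeta basis, using the Tamm–Dancoff approximation if I intend to propagate with it.

3. I'll pair the states by orbital character and choose on ordering and singlet–triplet gaps. The measured spectra provide another check, allowing for TDDFT's tendency to overestimate the bright BODIPY state.

4. I'll follow those energies and couplings toward the S1 minimum to make sure the choice survives relaxation.

5. I'll sample starting geometries and run trajectories with the energetically accessible states, watching whether the highest included state comes close to the populated ones.

I expect couplings of a few cm⁻¹ at most and very little triplet population this early. If no trajectory crosses, I'll report that for the simulated interval only, since slow crossing over the nanosecond fluorescence lifetime would remain possible.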